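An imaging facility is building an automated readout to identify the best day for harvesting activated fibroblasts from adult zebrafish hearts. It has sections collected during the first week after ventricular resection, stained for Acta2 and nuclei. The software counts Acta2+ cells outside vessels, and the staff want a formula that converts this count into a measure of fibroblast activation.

The usual approach equates Acta2+ cells with activated fibroblasts, but here fibroblasts activate without detectably inducing acta2.

The antibody labels any cell containing Acta2, so the count is A = F + N, positive fibroblasts plus positive non-fibroblasts. Activation need not raise F. Meanwhile, A can rise anyway, as when broad metalloproteinase inhibition adds Acta2+ cells lacking a col1a2 fibroblast reporter. No conversion therefore follows.

Co-label with that reporter and estimate F/A as double-positive cells divided by all nonvascular Acta2+ cells, expecting nearly zero. Choose the harvest day using fibroblast abundance and their postnb and fn1a/b expression.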